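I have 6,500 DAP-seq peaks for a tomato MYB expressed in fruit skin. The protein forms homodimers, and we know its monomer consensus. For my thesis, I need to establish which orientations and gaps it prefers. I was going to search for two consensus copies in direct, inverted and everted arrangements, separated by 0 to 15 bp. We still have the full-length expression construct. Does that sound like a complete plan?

Run that count against a background preserving monomer abundance, but leave empty tight arrangements unresolved. At gaps of about 0–1 bp, one half can prefer quite different bases. Your search could then miss the commonest dimer site, even with a mismatch allowed.

Use your construct for high-throughput SELEX with long random inserts. Build matrices covering entire dimer sites from enriched seeds and their single-mismatch neighbors. Allow several per arrangement, and do not require either half to match the monomer.

Scan your peaks at p = 0.00001 and divide the hits by those in shuffled peaks. For any matrix with an unfamiliar half, change that half's informative bases and rescan. Look for a severalfold drop, since otherwise the normal half may be carrying the signal. Also check whether adding the matrix improves precision–recall area over the monomer alone when separating bound from unbound windows.

Report validated altered sites alongside enriched conventional pairs, and confirm them by gel shift against a single-site probe. Drastic changes are sparsely documented and paralogs can differ, so let your own protein's matrices decide.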